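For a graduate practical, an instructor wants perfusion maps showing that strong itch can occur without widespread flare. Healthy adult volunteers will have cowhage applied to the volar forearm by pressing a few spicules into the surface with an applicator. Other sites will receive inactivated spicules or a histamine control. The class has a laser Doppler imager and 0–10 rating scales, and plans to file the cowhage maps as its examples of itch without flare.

**Question 1. Under what conditions would cowhage spoil this demonstration, and do they apply?**

It would spoil it if given as an injected extract. That route produces an axon-reflex flare roughly ten times the area seen with spicules, probably because the fluid reaches deeper mechano-insensitive C-fibre endings. A class committed to injection would need β-alanine or low-dose BAM8-22. This instructor is pressing spicules into the surface, the route by which cowhage is nearly flare-free. The problem does not arise, and the practical should go ahead as written.

**Question 2. How should the class record and measure the responses?**

Students should mark a separate site for each stimulus and leave at least 10 minutes between applications. With the imager 30 cm from the skin, they map a field of about 4.5 × 4.8 cm before applying the spicules, then again 1.5 and 3.5 minutes afterwards. Meanwhile, the volunteer gives one score for itch and another for pain every 10 seconds until 6 minutes have passed. For each later map, students count the pixels that rose beyond baseline noise and multiply by the area of a pixel. The larger of the two areas is the result for that site.

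**Question 3. A cowhage site itches strongly and has a compact perfused spot of just over 1 cm². How should it be filed?**

It can be filed as itch without widespread flare, provided the controls support that reading. About 1 cm² is only a starting threshold, drawn from limited evidence, and ordinary local responses to spicules can slightly exceed it. The spot should be much closer in extent to the inactive-spicule response than to the histamine flare. A brief pilot will confirm this on the class's own equipment. Individuals differ, so any map with clearly spreading flare, or any trial whose itch never reaches 1, should be reviewed before filing. The remaining cowhage maps can be used as planned.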